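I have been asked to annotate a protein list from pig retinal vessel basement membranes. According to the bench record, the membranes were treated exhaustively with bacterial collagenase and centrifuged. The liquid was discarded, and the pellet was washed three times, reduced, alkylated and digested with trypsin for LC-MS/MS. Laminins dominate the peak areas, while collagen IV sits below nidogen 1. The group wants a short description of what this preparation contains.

My first thought is that the collagenase step depleted collagen IV. Is there any reason to distrust that?

There would be if the entire digest had gone forward. Collagen IV then stays among the strongest components, probably because its NC1 end domains resist collagenase and give good tryptic peptides. A nidogen-sized signal from such a sample would send me looking for undissolved material.

Here the liquid was thrown away and the pellet was washed. Released NC1 domains would have left with the helical fragments before trypsin was added. I therefore have no reason to expect a prominent collagen IV signal, and the straightforward reading holds.

I will remove cellular contaminants from the list and calculate each share as 100 × protein area / total matrix area, giving both chains and family totals. I will describe the sample as a laminin-rich residue left after collagenase extraction, with collagen IV depleted as expected. I will also state that these percentages apply to the residue and cannot stand for the intact membrane. Nothing here calls for a repeat run.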